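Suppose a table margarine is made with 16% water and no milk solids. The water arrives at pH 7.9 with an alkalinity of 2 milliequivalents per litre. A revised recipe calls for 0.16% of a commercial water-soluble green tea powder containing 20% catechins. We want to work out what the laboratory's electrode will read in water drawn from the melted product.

The reading reflects everything that dissolves, so begin with the whole powder. Its concentration is C = dose / water fraction, here 1.6 g/kg divided by 0.16, or about 10 g/L.

Catechins supply 2 g/L. With pKa values near 8, they release few protons and alone would leave the water near neutrality. The other 8 g/L may include acid, since catechins keep best around pH 4 or below.

Acid first consumes bicarbonate, which is essentially exhausted at pH 4.5. Let a be the milliequivalents of base needed to bring one gram of dissolved powder to that pH, and let A be the alkalinity. It follows that the pH falls below 4.5 when aC exceeds A. Here a need only exceed 0.2, which a few percent of citric acid would supply. The catechin estimate could then be two or more units too high.

Added acid is an inference, and products vary. To find a, titrate 1.00 g in 100 mL of distilled water to pH 4.5. If it starts above 4.5, expect the margarine to stay above it too. Confirm by measuring 10 g/L in the process water.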